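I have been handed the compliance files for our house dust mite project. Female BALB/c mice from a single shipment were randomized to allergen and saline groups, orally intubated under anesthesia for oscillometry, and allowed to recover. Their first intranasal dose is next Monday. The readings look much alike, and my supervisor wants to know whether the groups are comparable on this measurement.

Can I take similar readings at face value? I could not if these mice had allergic inflammation. In the days after dust mite exposure, oscillometric compliance can sit within a few percent of control while compliance from a full-range loop, begun with degassed lungs, is down by about a third. That situation calls for the terminal maneuver.

But dosing has not started. Both groups are unexposed animals drawn at random from the same shipment, so there is no allergen-induced deficit for oscillometry to miss. Degassing would only kill mice we need for the experiment.

I will do the ordinary analysis. I will discard recordings with leaks, breathing efforts or poor model fits, average the acceptable replicates for each mouse, and look at body weights. Then I will tabulate each group's mean and standard deviation, along with the difference between means. If that difference is small beside the spread among animals, I will tell my supervisor that the groups have comparable oscillometric compliance at entry, and dosing can go ahead on Monday.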